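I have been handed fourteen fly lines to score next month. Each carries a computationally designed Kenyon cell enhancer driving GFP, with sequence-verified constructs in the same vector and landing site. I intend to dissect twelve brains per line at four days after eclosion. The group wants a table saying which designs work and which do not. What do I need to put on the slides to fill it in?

A GFP-negative line of this kind can also lack Dachshund, the Kenyon cell marker, even when its sister lines work. GFP alone therefore won't justify a "does not work" entry. I'll add anti-Dachshund, stain a positive line and the landing-site stock alongside, and image the entire clusters. Other neurons must show Dachshund, or I restain. If only the Kenyon cell region is blank, I won't know whether I have absent cells, altered cells or merely a faint marker. I'll enter those lines as inconclusive and reserve "inactive" for dark lines with normal Kenyon cells.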